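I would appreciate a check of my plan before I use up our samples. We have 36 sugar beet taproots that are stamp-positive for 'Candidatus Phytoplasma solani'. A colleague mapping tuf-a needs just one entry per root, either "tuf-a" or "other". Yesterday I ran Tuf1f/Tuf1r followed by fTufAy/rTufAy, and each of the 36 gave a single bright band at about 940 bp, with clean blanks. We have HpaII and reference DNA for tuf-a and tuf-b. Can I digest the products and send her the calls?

Yes, your plan will answer her question. Beet extracts need a second primer system, fusAF1/tufBR1 followed by fusAF2/tufBR1, when known infections give little or no product in the standard PCR. All 36 of yours amplified well, so none needs rescuing. TaiI matters when tuf-d must be told apart from tuf-b, but both belong in her "other" column. HpaII makes the distinction she needs.

1. Amplify the tuf-a and tuf-b references with the same nested primers, if you have not already done so. Include a water control, and confirm the bands on 1% agarose.
2. Set aside some of each sample's product, so that you can repeat a digest or sequence it without another PCR.
3. Digest an aliquot of every sample and both references with HpaII at 37°C, using the supplier's recommended buffer, enzyme amount and incubation time.
4. Separate the fragments on 8% polyacrylamide. Put a size ladder, both digested references and an uncut product on each gel, then stain and photograph it.
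5. Check that the references give distinct, fully digested patterns. Repeat any sample digest that retains full-length product, because partial cutting can confuse the reading.
6. Enter samples matching the tuf-a reference as "tuf-a" and those matching the tuf-b pattern as "other". Keep that label in your own records too, as it states exactly what the digest establishes.
7. Sequence a representative of each pattern and a few random samples from each locality as a routine check. Include any product whose pattern stays ambiguous.
8. Send her the table with a note that all 36 roots amplified with the standard nested primers and were classified by HpaII digestion.

You can start with the reagents you already have.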